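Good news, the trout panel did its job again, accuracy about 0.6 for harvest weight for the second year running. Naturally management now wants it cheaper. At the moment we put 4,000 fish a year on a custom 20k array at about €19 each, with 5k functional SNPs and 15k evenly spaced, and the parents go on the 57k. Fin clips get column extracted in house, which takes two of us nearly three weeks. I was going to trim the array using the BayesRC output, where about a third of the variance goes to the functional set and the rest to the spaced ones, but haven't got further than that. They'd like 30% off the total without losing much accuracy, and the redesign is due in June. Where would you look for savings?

I'd look first at a much smaller panel, imputed up to the parents' 57k. With large trout families and genotyped parents, 1,000 to 3,000 SNPs usually retain nearly all the accuracy. Choose mainly for even spacing and high minor allele frequency, keeping any major QTL and sex markers. I wouldn't trim by BayesRC rank, because the spaced markers carry two thirds of the variance and support imputation.

Arrays currently cost €76,000, so you need about €13 a fish to take 30% off that part. Price doesn't fall in proportion to marker count, so get quotes now for small arrays and targeted sequencing, including design fees and a multiyear commitment.

Extraction is the next saving, at nearly 30 working days plus columns. Ask for a price with extraction included, or trial HotSHOT or Chelex on 96 previously genotyped fish. Crude preps often suit amplicon panels but are riskier on arrays, so check call rates and concordance on the chosen platform.

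Before June, mask your existing data to 500, 1,000 and 3,000 SNPs, impute, and predict the second year from the first. Take the cheapest option within about 0.02 of current accuracy. If quotes disappoint, test genotyping 20 to 30% fewer fish while keeping every family represented, remembering that fewer candidates also reduces selection intensity.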